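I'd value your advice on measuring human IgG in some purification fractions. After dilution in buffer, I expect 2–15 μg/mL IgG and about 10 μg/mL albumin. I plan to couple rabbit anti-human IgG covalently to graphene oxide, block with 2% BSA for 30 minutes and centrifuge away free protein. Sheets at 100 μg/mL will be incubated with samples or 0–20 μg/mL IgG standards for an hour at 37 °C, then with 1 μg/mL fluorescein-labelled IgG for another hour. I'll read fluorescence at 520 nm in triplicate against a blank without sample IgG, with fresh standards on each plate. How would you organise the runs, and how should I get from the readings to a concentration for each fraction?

I'd run the blank, standards at about 1, 2, 5, 10, 15 and 20 μg/mL, and two dilutions of each fraction on every plate, all in triplicate with matched buffer and timing. Subtract the mean blank, fit the standards, interpolate each fraction and multiply by its dilution factor. Use a four-parameter logistic fit if the response curves, and rerun anything outside the responsive range at another dilution.

The signal should rise with IgG, because sample IgG occupies antibody sites, leaving more labelled IgG in solution where graphene oxide cannot quench it. So read the mixture without washing.

Could your albumin also keep the label off the sheets? They will already have seen 20 mg/mL BSA, about 2,000 times your sample albumin concentration, so the sites albumin would stick to are largely filled in standards and samples alike. It won't compete appreciably for the anti-IgG sites either, so buffer standards will do.

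Keep the sheets well suspended while dispensing, protect the plate from light, and report the mean of the dilution-corrected values that fall within range.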